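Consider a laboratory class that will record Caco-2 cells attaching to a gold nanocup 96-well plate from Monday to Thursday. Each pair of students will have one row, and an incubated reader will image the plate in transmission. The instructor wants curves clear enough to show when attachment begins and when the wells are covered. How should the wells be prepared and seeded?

The two choices that matter most are a polyethyleneimine (PEI) coat and adequate seeding. Although bare gold seems natural for a surface sensor, Caco-2 cells attach better and produce stronger signals on PEI, which also surpasses poly-L-lysine and collagen IV at a common dose of 100 µg/mL. A likely reason for the stronger signal is that more of the cell material sits within the sensor's reach.

Each well, blanks included, receives 50 µL of 100 µg/mL PEI for two hours at 37°C. Two rinses with sterile water remove the toxic unbound polymer. Students then add 20,000 cells in 100 µL, since half that number gives sparse signals. Readings follow every quarter of an hour, with hourly images corrected by subtracting the mean red-channel intensity of cell-free areas. The curve should flatten at about 72 hours, when the images are used to confirm coverage.

As the benefit varies between laboratories, the instructor should first compare PEI and bare gold in triplicate for 48 hours, and use PEI for the class if healthy cells show gains in both signal and coverage.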